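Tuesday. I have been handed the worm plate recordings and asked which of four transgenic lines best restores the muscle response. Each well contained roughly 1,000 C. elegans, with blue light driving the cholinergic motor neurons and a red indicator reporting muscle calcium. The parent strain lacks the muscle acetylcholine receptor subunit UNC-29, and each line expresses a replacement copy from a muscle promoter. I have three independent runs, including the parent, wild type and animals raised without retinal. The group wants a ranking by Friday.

My first thought is to rank by peak ΔF/F₀. Is there a reason to distrust it? There would be if the animals had trouble loading or priming vesicles. Those mutants can produce an ordinary peak despite very poor release, probably through more excitable muscle, and I would need the decline of the peak-normalised trace over two minutes to see their defect.

Here, though, the missing protein is a muscle receptor subunit, and the repair is also in muscle. I am not trying to detect a shortage of usable vesicles. Receptor defects give smaller responses, so height is the property I want to see restored. Dividing each trace by its peak would throw that away.

I will go ahead with amplitude. I will subtract the blue-light offset, confirm that the wells without retinal are flat, and take each well's peak ΔF/F₀. Within each run, recovery will be (line − parent)/(wild type − parent), provided those controls separate clearly. I will rank by mean recovery, show all three runs, and treat lines that differ by less than their scatter as tied.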